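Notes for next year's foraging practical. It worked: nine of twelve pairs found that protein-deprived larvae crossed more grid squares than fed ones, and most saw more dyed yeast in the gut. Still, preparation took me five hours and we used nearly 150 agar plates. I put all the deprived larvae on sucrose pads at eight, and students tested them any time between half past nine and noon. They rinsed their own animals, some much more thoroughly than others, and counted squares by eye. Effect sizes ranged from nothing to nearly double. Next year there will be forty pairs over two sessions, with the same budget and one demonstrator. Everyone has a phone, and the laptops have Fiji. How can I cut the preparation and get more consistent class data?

I'll fix the deprivation time, standardize the rinse and have pairs reuse their plates. Deprivation ran from 1.5 to 4 hours this year, which is my main suspect for the spread, along with uneven rinsing and counting by eye. If the pads were near 20% sucrose, some of the extra crawling probably reflected thirst, which a long soak relieves.

1. Pour about 100 plates for the whole class. Each pair needs one plain 2% agar arena and one plate for dyed yeast, leaving 20 spare. That is about two liters of agar, which I can pour a week ahead and refrigerate in bags.
2. Set up a four-hour egg collection three days before each session, so the larvae match in age.
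3. Let students start the treatments. On arrival, they put ten larvae on a water-soaked pad and ten on a wet pad with food, then test at 90 minutes. This raises crawling and yeast intake without adding thirst, though I'll have to call it food deprivation. The wait covers the briefing and Fiji practice. If sessions are too short, the demonstrator can start batches every 30 minutes for booked slots.
4. Give everyone the same rinse: two ten-second dips, a blot and one minute to settle. No larvae should wait in water.
5. Film five larvae per treatment for one minute each, alternating treatments, with the phone on a box above a dark background and a ruler in view. The yeast test for protein appetite comes last, to keep the arena clean.
6. Measure path length with Fiji's Manual Tracking at one frame every two seconds, with treatments coded by a neighboring pair. Everyone enters distances, gut scores and actual deprivation times in one shared sheet, and we plot each pair's difference.

Fiji often won't open phone videos directly, so I need to test conversion to image sequences beforehand, from both iPhone and Android. If that is too much for one demonstrator, counting grid crossings on replay will do. I'll also check the water pads in a trial run, and keep a few good videos for pairs whose larvae won't move.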